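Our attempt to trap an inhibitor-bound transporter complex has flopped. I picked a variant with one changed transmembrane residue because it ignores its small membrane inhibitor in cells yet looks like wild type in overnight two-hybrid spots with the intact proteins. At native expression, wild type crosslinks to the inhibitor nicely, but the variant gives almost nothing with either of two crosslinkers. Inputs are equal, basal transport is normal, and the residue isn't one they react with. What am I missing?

Most likely you picked a variant that resists the inhibitor because it binds it poorly. That explains both the cell phenotype and the failure of two crosslinkers. The two-hybrid result is weak evidence against this, since intact proteins can give an unchanged colour even when a transmembrane substitution has all but abolished recruitment in cells. Overexpression, additional contacts or saturated overnight spots may hide the defect.

For trapping, go back to wild type, which already works. If you need more complex, scale up, raise inhibitor expression moderately with a short induction, and crosslink in cells or membranes before adding detergent. Keep the variant as your specificity control.

The other possibility is that the inhibitor still binds, but in a position that neither blocks transport nor brings the reactive groups together. The quickest check is to titrate inhibitor expression and repeat the crosslinking and transport assays on both proteins. If extra inhibitor restores both in the variant, weaker binding is the likely answer. If it doesn't, try a pull-down without crosslinker in a mild detergent such as digitonin or LMNG. Normal recovery with the variant would point to altered geometry, while a loss only counts if the wild-type complex survives. If the inhibitor's transmembrane segment is stable and binds wild type by itself, repeat the two-hybrid with that too, as it may expose a defect the intact protein hides.

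If you specifically need a bound but uninhibited complex, screen other resistant variants for retained crosslinking at native expression before committing to one. Include changes outside the suspected contact helix, since selecting for resistance readily turns up mutants that simply lose binding.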